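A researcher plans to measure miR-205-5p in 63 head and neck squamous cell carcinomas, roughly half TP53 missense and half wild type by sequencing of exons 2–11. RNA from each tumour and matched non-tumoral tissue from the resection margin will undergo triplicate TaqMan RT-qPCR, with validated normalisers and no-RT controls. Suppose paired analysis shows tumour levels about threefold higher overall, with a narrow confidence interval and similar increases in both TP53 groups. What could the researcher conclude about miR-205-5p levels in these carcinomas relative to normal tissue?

A miR-205-5p molecule begins inside a squamous epithelial cell, bound to Argonaute. When the blood supply is clamped, its cell becomes hypoxic, then waits through excision and transfer. Mature microRNAs generally persist for many hours or longer, and tumour and margin share much the same delay. Routine handling is therefore unlikely to create a threefold difference, especially with validated normalisers.

A molecule recovered from the margin might instead have come from an infiltrating tumour cell. That would raise the baseline and shrink the observed increase. As a rough illustration assuming equal RNA yields, 5% contamination would turn a true 3.3-fold difference into threefold. Margins that appear uninvolved will usually contain less, so infiltration does not threaten the direction of the result.

At homogenisation, the molecule is pooled with RNA from neighbouring cells. Stroma and muscle contain little miR-205-5p, so epithelial content contributes to the measured level. This could explain much of the difference if margins were mostly deep tissue, though less if they were mucosa. It limits claims about expression per cell, while leaving the tissue comparison valid.

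The researcher can conclude that miR-205-5p is about threefold more abundant, on average, in these carcinomas than in matched non-tumoral margin tissue, with similar elevation in TP53 missense and wild-type tumours. Any infiltration would make that estimate slightly conservative. The further claim that each malignant cell expresses more than a normal keratinocyte would require microdissected epithelium or in situ hybridisation.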